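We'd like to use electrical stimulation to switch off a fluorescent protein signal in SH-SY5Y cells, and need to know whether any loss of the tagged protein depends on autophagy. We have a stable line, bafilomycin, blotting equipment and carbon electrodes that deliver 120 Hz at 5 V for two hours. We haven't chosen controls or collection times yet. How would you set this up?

You'll be applying two things at once, one to provoke a change and one to prevent it. Such designs assume that the first leaves the second working. Testing the inhibitor alone can't establish that, and if the assumption fails, the change can continue and appear unrelated to the inhibited pathway.

With your cells and settings, stimulation can all but erase the LC3-II accumulation that signals a bafilomycin block. This rests on limited work and has no established explanation. Still, a pilot in quiet dishes could reassure you, and later protein loss could be wrongly labelled autophagy-independent.

Build the validation into the stimulated experiment. Using your stable line, prepare vehicle with sham, bafilomycin with sham, vehicle with stimulation, and bafilomycin with stimulation. Give 40 nM drug for six hours, and stimulate for the last two without changing the medium. Harvest every dish as stimulation ends, since waiting could hide a temporary lapse.

Blot your protein, LC3-II and a loading control. First confirm that bafilomycin raises LC3-II under sham. Then divide the drug-minus-vehicle difference in stimulated dishes by that in sham dishes. If the ratio is well below one, allowing for replicate variation, continued loss of your protein cannot rule out autophagy.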